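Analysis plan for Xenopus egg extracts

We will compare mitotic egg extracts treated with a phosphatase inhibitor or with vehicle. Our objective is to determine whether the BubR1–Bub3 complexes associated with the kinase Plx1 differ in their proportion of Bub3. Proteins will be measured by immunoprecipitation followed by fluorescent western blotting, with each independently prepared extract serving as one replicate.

The primary measurement will use an antibody against total Plx1, because subunit baits can overlook changes in kinase-bound complexes. This is established for Akt-bound TSC1, which rises on CBAP knockout in Jurkat cells while subunit pulldowns stay constant. For Plx1 it is a starting assumption, and we will verify recovery above IgG. Each eluate will provide Bub3/BubR1 and BubR1/Plx1 ratios. Parallel loss of both subunits will be scored as reduced binding. A Bub3/BubR1 shift with stable BubR1/Plx1 will be scored as altered composition, regardless of any negative Bub3 pulldown.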